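In blind gramicidin recordings from layer 2/3 pyramidal neurons in living mice, successful patches perforate quickly with the recipe below. Series resistance (Rs) falls about twentyfold, to roughly 50 MΩ, within 10 minutes of sealing. Practical experience suggests that patches still above 100 MΩ by then do not become usable, so a slice-style wait of 30–60 minutes probably wastes 20–50 minutes per failure.

The warm, fresh, concentrated gramicidin is a possible explanation for the speed, but this is untested. Usable patches might also just look fast because slow ones are abandoned or lost before they mature. The following routine is workable, though not shown to beat a longer wait.

Immediately before recording, warm the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C. Add gramicidin A from a 4 mg/mL DMSO stock to reach 80 μg/mL. Vortex for 40 seconds, sonicate for 20 seconds, and back-fill the pipette.

Start a timer at gigaseal formation and monitor Rs. Begin recording once it stabilizes below 100 MΩ. If it is below that value at 10 minutes but still falling, let it settle. If it is still above 100 MΩ, start again with a new pipette.

A fast fall alone does not mean rupture. Watch the GABA-A reversal potential. In intact patches, expect roughly −80 mV under urethane and −60 mV in awake mice. Rupture lets pipette chloride into the cell and causes a sudden, lasting shift toward 0 mV.

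To check the cutoff on your rig, log every attempt, and remake the solution if most seals fail to perforate. With a mix that gives fast patches, use spare approved session time to follow about ten slow ones for up to an hour. Count lost or ruptured patches as failures. If the extra waiting yields more usable cells per hour than starting again, extend the cutoff. Otherwise, keep it. This can reveal only a large benefit from waiting, and not why perforation is fast.

This timing comes from one setup, in the primary visual cortex of six- to eight-week-old mice under urethane. The method also works in awake mice. The cutoff isn't established for slices, cultures, lower concentrations, gramicidin-free tip fills, or other cell types, ages or species. If your own protocol regularly gives intact, usable patches at 30–60 minutes, keep that wait.

Otherwise, with this recipe in these neurons in living mice, give each seal 10 minutes to get below 100 MΩ, and move on if it misses.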